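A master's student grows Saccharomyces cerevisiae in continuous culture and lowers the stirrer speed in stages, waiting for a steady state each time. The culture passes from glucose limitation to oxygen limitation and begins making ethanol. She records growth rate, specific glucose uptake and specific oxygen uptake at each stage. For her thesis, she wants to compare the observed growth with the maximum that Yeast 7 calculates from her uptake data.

**1. Is entering both uptake rates sufficient?**

No. She should enter them as negative fluxes on r_1714 for glucose and r_1992 for oxygen, and also set the bounds of r_1117 to (0, 0) at every stage. This mitochondrial aspartate transport reaction lacks known literature support and permits a loop that inflates growth when glucose uptake is high relative to oxygen uptake.

**2. How can she tell whether the edit helped?**

She should maximize growth with the reaction open and closed, then plot predicted minus observed growth against the glucose-to-oxygen ratio. Overprediction should fall at slow stirring. Well-aerated stages should hardly change, which is why agreement there cannot vouch for the model.

**3. If only the slow-stirring predictions remain high, should she raise ATP maintenance?**

She should wait, because that could disguise another network error. First she should fix growth at its optimum for the worst stage, minimize total absolute flux, and trace loops carrying far more flux than substrate uptake. She can then block reactions lacking documented support individually, rerunning every stage each time.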